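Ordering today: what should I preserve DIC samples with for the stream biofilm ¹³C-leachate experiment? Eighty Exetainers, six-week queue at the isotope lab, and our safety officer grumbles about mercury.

Order zinc chloride and use about 100 µL of a 50% w/v solution per 12 mL Exetainer. Eighty vials need only 4 g, so 25 g is plenty. It still needs hazardous waste disposal.

Zinc precipitates carbonate, so check today that the lab will acidify the whole sample in its original vial. If they withdraw aliquots, filter at 0.2 µm instead, fill without headspace and refrigerate, though six weeks with leachate risks some regrowth.

For headspace analysis, another good option is injecting filtered sample into helium-flushed Exetainers preloaded with about 100 µL of 85% phosphoric acid, using the sample volume the lab specifies.

Whichever you use, store a few leachate-spiked time zeros alongside, since any cells that survive preservation can turn leftover leachate into ¹³CO₂. Make them with water that has been on the biofilm, and check that their δ¹³C matches unspiked vials.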